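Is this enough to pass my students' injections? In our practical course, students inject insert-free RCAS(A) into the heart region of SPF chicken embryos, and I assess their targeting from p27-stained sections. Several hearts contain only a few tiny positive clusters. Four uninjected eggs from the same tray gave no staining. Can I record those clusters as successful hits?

Not yet. SPF embryos commonly express endogenous Gag, including p27, in clusters resembling infected clones, and flockmates differ. If a third express it, four controls are all blank about 20% of the time. Rates in heart are unknown.

Stain neighboring sections with subgroup A envelope antiserum, or use an in situ probe for A-specific gp85 regions. Endogenous loci are subgroup E and should stay unlabeled. Validate on known infected tissue and uninjected Gag-positive tissue, adding a secondary-only control for the antiserum. Credit only envelope-positive clusters.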